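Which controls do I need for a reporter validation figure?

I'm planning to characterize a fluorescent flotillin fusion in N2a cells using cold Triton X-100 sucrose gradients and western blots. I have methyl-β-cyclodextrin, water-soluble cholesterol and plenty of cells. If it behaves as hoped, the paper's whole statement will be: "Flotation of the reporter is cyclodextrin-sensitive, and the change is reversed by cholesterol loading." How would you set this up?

The standard treatment and add-back experiment covers that sentence, provided you include vehicle and recovery controls.

Extra lipid work matters when someone wants to attribute the shift to cholesterol loss. Mild cyclodextrin can dislodge proteins from N2a detergent-resistant membranes while bulk cholesterol reads normal and the phosphatidylcholine and sphingolipid shares shrink, and cholesterol still rescues. Experience differs from lab to lab, so a person making that claim should measure all three in their own cells. Your sentence says only what each treatment does to the reporter, so you can skip the profile.

1. Seed four sets of dishes at equal density, for vehicle, treatment, loading and recovery.
2. Incubate the last three with 5 mM cyclodextrin in serum-free medium for 30 minutes at 37°C. Give the first set vehicle for the same period.
3. Harvest the vehicle and treatment sets. Wash the others, and give the loading set 1 mM water-soluble cholesterol for 30 minutes at 37°C. Keep the recovery set equally long in the same medium without cholesterol, to see whether the reporter returns unaided.
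4. Extract in cold Triton X-100 at a constant detergent-to-protein ratio, and run identical gradients.
5. Blot all fractions within the linear range, and divide the buoyant reporter signal by the sum across the gradient. Probe native flotillin for comparison, bearing in mind that it may move only partly.
6. Blot unfractionated membranes, so that you don't mistake lost reporter for relocated reporter.
7. Do the whole experiment at least three times with independent cultures.

Compare treatment with vehicle for the first half of your claim, and loading with recovery for the second. If treatment consistently lowers the buoyant share and loading restores it while recovery alone does not, publish the sentence as written.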